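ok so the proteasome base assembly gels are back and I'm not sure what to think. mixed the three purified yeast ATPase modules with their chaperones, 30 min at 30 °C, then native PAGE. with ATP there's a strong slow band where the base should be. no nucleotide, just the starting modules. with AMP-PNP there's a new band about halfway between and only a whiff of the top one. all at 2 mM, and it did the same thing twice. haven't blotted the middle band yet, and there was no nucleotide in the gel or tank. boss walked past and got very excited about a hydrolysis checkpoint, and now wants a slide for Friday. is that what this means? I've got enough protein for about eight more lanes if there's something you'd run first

It might, but so far you've shown that assembly needs nucleotide and that AMP-PNP substitutes poorly. AMP-PNP often binds AAA+ ATPases weakly or mimics ATP imperfectly, which is my first suspicion. An imperfect fit can let the early steps proceed yet leave a ring unfinished, even when assembly needs no hydrolysis. That varies between enzymes and may not apply to the base, so check with ADP and ATPγS. The base could also form and then fall apart in your nucleotide-free gel. A real hydrolysis requirement is the third possibility, and even then the middle band could be a dead end.

I'd spend six lanes on one gel, run as before: 2 mM ATP, 2 mM AMP-PNP, 10 mM AMP-PNP, 2 mM ATPγS, 2 mM ADP, and a chase, with 30 minutes in 2 mM AMP-PNP followed by 30 minutes with 10 mM ATP added. Keep Mg a few mM above total nucleotide. Use the last two for the ATP and AMP-PNP reactions on a separate cold gel, with MgCl2 and 0.5 mM AMP-PNP in the gel and buffer. If that's too expensive, lightly crosslink those two with glutaraldehyde in amine-free buffer before loading.

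If more AMP-PNP restores the top band, it was weak binding, and if the supplemented gel does, it was instability. Assembly with ADP would rule out a need for hydrolysis, provided it's free of ATP, so pretreat it with hexokinase and glucose. Assembly with ATPγS points the same way, though less firmly because it is slowly hydrolysed. If only ATP works and the middle band chases upwards, your boss's idea looks much better.

Blot these gels, or the old ones if they're usable, for one subunit per module, such as Rpt1, Rpt3 and Rpt5. Alternatively, cut out the middle and top bands for mass spec, which costs no extra protein and identifies the chaperones too. The convincing follow-up is Walker B glutamate-to-glutamine mutants with ATP, though a stall needs some care, since altering the nucleotide site can itself hinder ring completion.

For Friday, title the slide "Base assembly is nucleotide dependent", show the gel with n = 2, and list the checkpoint as a hypothesis beside the experiments testing it.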